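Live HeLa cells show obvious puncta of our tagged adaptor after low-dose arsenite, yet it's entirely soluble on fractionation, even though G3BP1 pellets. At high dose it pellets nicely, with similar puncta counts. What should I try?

My best bet is that the low-dose puncta are real, but the adaptor is held loosely and washes out during lysis. Dilution releases weakly bound clients while the G3BP1 core survives, and high-dose arsenite may stabilise the association.

Try crosslinking before lysis. Titrate formaldehyde at 0.1, 0.3 and 1% for 10 minutes at room temperature, then quench with 125 mM glycine. Include untreated and high-dose cells, and look for a concentration that pellets the adaptor only after stress. Heat in SDS buffer at 95°C for about 20 minutes to reverse the crosslinks. Alongside, try a gentler native lysis with minimal volume, 50 to 100 mM salt, 0.1% NP-40 and an immediate spin. Keep arsenite in any washes.

The other good possibility is that low-dose puncta contain too little adaptor to detect, since similar counts needn't mean similar amounts. Measure the fraction of cellular fluorescence inside puncta in your existing images. If it is only a few percent, load five to ten times more pellet.

The quickest way to distinguish these is to permeabilise cells with digitonin on the microscope. Adaptor puncta vanishing while G3BP1 persists indicates washout. This also shows whether the two colocalise, as the puncta could be P-bodies.

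If pelleting remains unconvincing, quantify by imaging and FRAP, and confirm with endogenous staining.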